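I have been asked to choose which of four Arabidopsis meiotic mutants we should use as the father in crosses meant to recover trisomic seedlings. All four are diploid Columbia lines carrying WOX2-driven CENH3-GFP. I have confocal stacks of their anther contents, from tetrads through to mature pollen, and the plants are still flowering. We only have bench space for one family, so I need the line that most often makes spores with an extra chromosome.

My first impulse is to count dots in tetrads, straight after segregation. But WOX2 labeling hasn't started then, and meiocytes, tetrads and young spores typically hold one green autofluorescent dot, transgene or not. I would be choosing a father on a signal unrelated to chromosomes. Mature pollen won't rescue me, with its diffuse vegetative signal and compact sperm nuclei.

I need late uninucleate spores. The false dot fades at mid-uninucleate, and the reporter then lights up a single, decondensed nucleus. Since other labs have had mixed results, I'll verify that window by imaging successive buds from a normal diploid reporter plant and a nontransgenic one at matching settings.

Then I'll pick large, vacuolate spores with one nucleus, skip any with mitotic doublets, and count through full stacks, aiming for three replicates of at least 100 per line.

I'll rank the mutants by their share of six-dot spores relative to the control. Merged centromeres lower counts, so six is good evidence of gain, whereas four proves little. Spores with nine or ten are probably unreduced and get a separate tally.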